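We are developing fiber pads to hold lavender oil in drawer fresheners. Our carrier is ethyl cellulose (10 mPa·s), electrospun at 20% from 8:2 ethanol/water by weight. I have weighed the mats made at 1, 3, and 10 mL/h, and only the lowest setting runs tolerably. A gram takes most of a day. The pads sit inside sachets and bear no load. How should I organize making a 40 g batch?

Before scheduling weeks of spinning, test 100–150 mL/h. Your series ended in an unstable band that looks like a ceiling, but this mixture can settle down again beyond it. Rapid delivery probably keeps the tip from drying, and the polymer may precipitate as ethanol leaves the jet, which would explain why it lands as fibers.

Use a fume hood and a grounded collector, with a 22 G needle facing down, 15 kV, and a 20 cm gap. Extend your series to 30, 60, 100, and 150 mL/h, watching for pump stalls. Expect interruptions at first. When the cone sinks into the needle and the jet holds steady, carry on, because that is the state you want.

Vacuum-dry and weigh a ten-minute collection from each setting, then inspect it by electron microscopy. Select the highest rate that reliably makes separate, bead-free fibers. They should be porous and more regular than your present ones, and 40 g could take about two hours. Oil uptake should improve, but measure scent release yourself, since it does not follow from uptake alone.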